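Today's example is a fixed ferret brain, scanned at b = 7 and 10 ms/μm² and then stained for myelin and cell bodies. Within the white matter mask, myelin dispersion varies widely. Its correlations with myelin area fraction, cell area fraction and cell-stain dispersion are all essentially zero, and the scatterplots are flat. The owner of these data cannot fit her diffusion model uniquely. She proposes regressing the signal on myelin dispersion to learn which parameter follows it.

When would that proposal get her into trouble? In much white matter, dispersed voxels also have less myelin. A dispersion slope then picks up a small spherical mean shift from density, and can be confidently mistaken for extra-axonal space replacing axons. But look at her scatterplots. Dispersion is unrelated to the other stain metrics, so including them would leave its slope essentially unchanged. Her simple regression is right, and we will use it.

First, reduce each shell to its rotationally invariant mean, l=0, and anisotropy, l=2. Two shells give four numbers per voxel.

Second, regress those numbers on centred myelin dispersion with an intercept. The intercept is our baseline signal.

Third, multiply the slopes by the range of dispersion between its 0.1th and 99.9th percentiles. Call that change Δy. Resample voxels with replacement and refit to obtain its covariance, C.

Fourth, draw about 20,000 parameter sets from priors appropriate to fixed tissue. Nudge each parameter in turn, moving fractions in opposing pairs so that they still total one. Learn how the mean μ and covariance Σ of each signal derivative depend on baseline signal, and read them off at her baseline.

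Fifth, score every candidate using Δy ~ N(aμ, a²Σ + C). Integrate over the change size a, allowing both signs, and normalise the scores into probabilities.

Finally, plot the winning prediction beside the measured change and calculate their chi-squared distance. Something must win even when nothing fits, so a poor match should be reported as unexplained. If orientation dispersion is the answer, both shell means should stay effectively constant.

Remember that this scoring has had only limited validation, which makes that plot worth your attention. It considers one parameter or fraction swap at a time, and it cannot account for things she never stained, such as unmyelinated axons.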